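A nitric oxide donor is applied to neurons to reveal what that messenger does. It shifts the voltage of isolated snail neurons, yet can do almost nothing in intact ganglia, where the tissue's own output probably saturates the response. The test is to block that output and see whether the same dose works again.

Untreated wells are supposed to show cells at rest. However, medium containing human platelet lysate can activate interferon signalling in glioblastoma cells, through an unknown ingredient, and so probably mutes their response to test compounds. Both experiments have a hidden dose in the baseline.

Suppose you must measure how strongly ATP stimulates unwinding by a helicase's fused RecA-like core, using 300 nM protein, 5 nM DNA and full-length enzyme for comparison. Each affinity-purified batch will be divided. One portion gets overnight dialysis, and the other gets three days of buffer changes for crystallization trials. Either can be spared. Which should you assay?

Ask again whether the baseline could be supplied from within.

| Part | Neurons | Cultured cells | Helicase |
|---|---|---|---|
| Addition | Donor | Test compound | ATP |
| Hidden source | Tissue | Lysate | Probably bound nucleotide |
| Remedy | Block synthesis | Change supplement | Dialyze further |

The overnight portion risks an active blank, which would understate stimulation or suggest that truncation abolishes the need for ATP. Nothing here is making fresh nucleotide, so the remedy is removal.

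Choose the crystallization portion. A truncated core can apparently hold enough nucleotide after one night's dialysis to unwind DNA, even when identically treated full-length protein does not. Three days is no guarantee, so compare A260/A280 between constructs. Values near 1 suggest nucleotide or nucleic acid, and you want a plateau near 0.6. Check by SDS-PAGE that the protein is intact, then assay with and without ATP. Favor a nuclease or passive melting only if unwinding without ATP outlasts depletion.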